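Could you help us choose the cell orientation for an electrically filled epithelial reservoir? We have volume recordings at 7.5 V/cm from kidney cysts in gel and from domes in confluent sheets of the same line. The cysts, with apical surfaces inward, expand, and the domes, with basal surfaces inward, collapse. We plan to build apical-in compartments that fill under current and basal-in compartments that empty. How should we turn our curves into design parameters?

Hold off on the emptying compartment, because your dome curves may have the wrong sign. The field drives the surrounding sheet to migrate, probably causing failure at the rim. With that electrotaxis stalled, expect domes to inflate too. Transport appears to fill the lumen whichever surface faces it, so both your compartments might fill. Settle this before building.

1. Titrate the PI3K inhibitor LY294002 on flat monolayers at 7.5 V/cm until velocity along the field is near zero. Start around 25 µM, as 50 µM can reverse migration. Avoid substituting blebbistatin, which relaxes the wall and exaggerates inflation.

2. Remove silicone stencils, which can absorb the drug. Preincubate for one hour and maintain the concentration in the perfusate.

3. Run field and sham, each with and without inhibitor. Record one hour of baseline, four of stimulation and three of recovery.

4. Collect 1 µm confocal slices at least every ten minutes, including the surrounding sheet. Divide each lumen's volume by its baseline.

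5. Measure velocity around every dome, because the drug may leave some patches moving. Set a cutoff from sham motion, blind to volume, and apply it to all conditions. Infer transport only from stationary domes, and report the others separately.

6. Compare stalled, stimulated domes with drug-treated shams, and plot volume change against local speed. Deflation should give way to inflation as speed drops. Check whether ouabain, bumetanide or CFTR inhibition reduces that inflation.

If stationary domes inflate, drop the assumption that flipping the cells reverses flow, and provide another way to empty the reservoir. Accept outward transport only if deflation survives the exclusion of movement and leaks.

Use the outcome to choose a direction, but measure rates in your actual device. The dome evidence rests on one line and one inhibitor that could itself alter transport. Domes also differ geometrically from inverted cysts, so test a basal-in prototype before committing.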